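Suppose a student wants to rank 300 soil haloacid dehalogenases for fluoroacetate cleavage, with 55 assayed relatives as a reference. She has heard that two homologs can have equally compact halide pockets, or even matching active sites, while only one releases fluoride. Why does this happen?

**1. Can the difference lie outside the active site?**
Yes. In one pair, transplanting the active site gives only dechlorination, while also exchanging the last 41 residues adds weak defluorination. Perhaps tail mobility matters, or perhaps the protein just folds or turns over better.

**2. Would simulations in water or a tree sort her candidates?**
No. Neither substrate-free pocket size nor clade separates defluorinators from the rest.

**3. What should she do?**
She should train a whole-sequence classifier on the 55 relatives, and try it first if it outperforms nearest-homolog ranking on clusters excluded from training.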